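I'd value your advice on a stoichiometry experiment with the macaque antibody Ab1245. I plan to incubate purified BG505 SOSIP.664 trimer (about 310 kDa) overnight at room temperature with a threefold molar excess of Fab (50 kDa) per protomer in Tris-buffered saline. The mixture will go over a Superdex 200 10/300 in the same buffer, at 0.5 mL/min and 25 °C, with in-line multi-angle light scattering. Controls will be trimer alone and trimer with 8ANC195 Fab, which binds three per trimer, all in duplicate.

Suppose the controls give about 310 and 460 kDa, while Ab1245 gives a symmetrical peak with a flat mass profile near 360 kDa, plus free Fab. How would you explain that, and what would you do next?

I would read this as one Ab1245 Fab bound per trimer, and go next to single-particle cryo-EM to learn why.

The extra 50 kDa matches one Fab, while the 8ANC195 control shows that your trimer can carry three and that the measurement resolves the difference. Free Fab confirms that Ab1245 was not limiting, and overnight incubation gives ample time for binding.

Could additional Fabs have fallen off on the column? The complex takes roughly 20 minutes to elute, so loss is possible in principle. However, three equivalent sites emptying on that timescale should give a mixture of occupancies, usually with a skewed peak, a sloping mass profile and Fab trailing behind the complex. You have a symmetrical peak with a flat mass at a whole-number occupancy. For two Fabs to leave almost immediately while the third stays put, their binding would have to be much weaker, which would still mean one stable binding event per trimer. Dissociation is therefore a poor explanation for the result.

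Most likely, the first Fab excludes the others, either by lying near the threefold axis or otherwise obstructing the neighbouring epitopes, or by inducing an asymmetric conformation. Collect the complex peak and reconstruct it without imposing threefold symmetry. Then model the bound Fab onto the other two protomers. Clashes would point to steric exclusion, whereas rearranged vacant epitopes would point to a conformational mechanism.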